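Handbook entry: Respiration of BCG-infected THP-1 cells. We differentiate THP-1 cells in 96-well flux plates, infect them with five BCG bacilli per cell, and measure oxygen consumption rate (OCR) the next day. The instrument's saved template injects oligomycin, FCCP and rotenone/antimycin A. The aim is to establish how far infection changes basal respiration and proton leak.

Give every condition matched wells that never receive FCCP, and take the non-mitochondrial rate (NM) from them. In heavily infected macrophages, FCCP followed by the inhibitors can push OCR above baseline, so the template's subtraction can make both parameters negative.

1. Split each condition, including uninfected cells, into two sets of at least six wells on one plate. Infection itself can raise NM, so conditions cannot share it.
2. Wash off free bacilli, since they also consume oxygen.
3. Run the template in one set and substitute vehicle for FCCP in the other. Keep the timing identical so that only FCCP differs.
4. Normalize the rates, then average the vehicle wells' minima after rotenone/antimycin A to obtain NM.
5. Subtract NM from the last baseline reading for basal respiration, and from the oligomycin minimum for leak. Leak should fall between zero and basal respiration because it is part of it.
6. Compare the sets' final rates, since even positive results can be biased. Evidence for this correction is limited, and if the rates agree, the template's calculation is adequate.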